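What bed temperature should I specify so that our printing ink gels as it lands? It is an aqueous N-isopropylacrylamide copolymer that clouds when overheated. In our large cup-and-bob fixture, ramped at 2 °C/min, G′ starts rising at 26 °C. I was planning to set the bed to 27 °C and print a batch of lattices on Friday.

A 27 °C bed could leave you with puddles. Fast ramps can place transitions too low, possibly because the sensor trails the ink, and the G′ rise may mark only association ahead of gelation and clouding. Labs report mixed shifts, so check yours: ramp fresh portions at 0.2, 0.5, 1 and 2 °C/min, and trust only the slow range where onsets agree. From there upward, run isothermal sweeps until tan δ is independent of frequency. Set the bed to hold the ink above that gel point and below clouding.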